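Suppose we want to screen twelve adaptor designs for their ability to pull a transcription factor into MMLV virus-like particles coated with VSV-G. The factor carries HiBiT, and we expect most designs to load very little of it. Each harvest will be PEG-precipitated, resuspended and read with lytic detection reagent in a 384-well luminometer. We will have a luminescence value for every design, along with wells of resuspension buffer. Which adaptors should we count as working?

Before you score any adaptor, you need to know what a preparation reads when there is no HiBiT in it. Concentrated MMLV particles bearing VSV-G give light in the lytic assay without any tag. Buffer reads next to nothing, and so does unconcentrated medium from untransfected cells. Score against those, and even an adaptor that loads nothing can look like a hit.

How much light are we talking about? It is around one percent of what you would get by tagging VSV-G itself. But our factor is scarce, so that same amount could be most or all of its reading. The actual share is something we have to measure. Nobody knows the source, incidentally. It might be weak complementation by particle proteins, or culture material that comes down with the particles. The control is the same either way.

So, alongside the screen, make particles with the same factor minus its tag, and take them through the same PEG precipitation. Three independent preparations of the control and of each tagged design is a workable number. Load equal volumes beside buffer, undiluted and at 10-fold and 100-fold dilution, making sure that your screening dilution is covered.

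If you think some designs yield fewer particles, check by p30 capsid ELISA, which does not depend on the tag. Still compare the luminescence values directly, because we don't know that the background rises in proportion to particle content.

Now score the plate. Where the untagged reading is near buffer, or trivial beside a design's signal, proceed with that design. Where it is a substantial share, the replicate untagged preparations become your baseline. Count an adaptor as working only if it clearly exceeds their spread and an immunoblot confirms the factor. Report the rest as not detected above the untagged background.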